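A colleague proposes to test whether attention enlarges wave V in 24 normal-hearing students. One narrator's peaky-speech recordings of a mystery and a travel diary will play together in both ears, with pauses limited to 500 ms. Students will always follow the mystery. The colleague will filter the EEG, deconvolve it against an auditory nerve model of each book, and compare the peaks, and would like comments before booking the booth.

This plan could produce a convincing false effect. Half-second pauses trigger attention-dependent cortical activity, which deconvolution turns into a slow shift extending through zero lag into wave V. Before deconvolving, zero the EEG wherever either book is silent for over 490 ms. Preserve timing, use that EEG for both responses, and verify matching baselines at negative lags.

A shared narrator does not equalize the books, either, since stories can evoke different responses even during passive listening. Book the booth once every passage is scheduled as both attended and ignored, in counterbalanced order.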